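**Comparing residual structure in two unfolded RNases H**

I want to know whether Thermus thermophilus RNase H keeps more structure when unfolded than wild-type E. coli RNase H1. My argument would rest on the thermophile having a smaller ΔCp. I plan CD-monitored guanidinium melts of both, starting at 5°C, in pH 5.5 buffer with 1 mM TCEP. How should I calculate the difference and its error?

Restrict the E. coli fit to 15°C and above before you subtract anything. In your buffer, that protein's apparent ΔG holds level at colder temperatures instead of dropping. Since ΔCp comes from curvature, those points pull it down. Your reference would look more like a protein with residual structure, and a real gap could shrink.

1. Measure the exact constructs you will compare. The leveling depends on C63, even in TCEP, so a normal curve from cysteine-free protein cannot vouch for the wild type.

2. For each protein, collect replicate melts at 5°C and 10°C, plus at least five well-spread temperatures from 15°C upward. Extract each ΔG with a two-state fit.

3. Fit the warmer values to ΔG(T) = ΔHm(1 − T/Tm) − ΔCp[(Tm − T) + T ln(T/Tm)]. Use kelvin. Tm is the melting temperature, and ΔHm is the unfolding enthalpy there.

4. List the cold E. coli values separately. This cutoff has seen practical use, but whether it is more accurate than a full-range fit has not been assessed.

5. Check the Thermus protein independently, since the effect is established for the E. coli enzyme. Compare its cold replicates with the prediction interval of its own warm curve. Exclude them if they fall consistently outside, and keep them if they follow it. A broad interval or similarly distorted warm points can conceal a plateau, so add temperatures if the curve is loose. A mismatch won't tell you the mechanism.

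6. Subtract the Thermus ΔCp from the E. coli value. For independent fits, the standard error of the difference is √(SE₁² + SE₂²).

7. Recalculate with every temperature included, because trimming leaves fewer points to define curvature and readers need to see how much the choice matters.

Base your structural argument on the difference from step 6, and print the one from step 7 beside it.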